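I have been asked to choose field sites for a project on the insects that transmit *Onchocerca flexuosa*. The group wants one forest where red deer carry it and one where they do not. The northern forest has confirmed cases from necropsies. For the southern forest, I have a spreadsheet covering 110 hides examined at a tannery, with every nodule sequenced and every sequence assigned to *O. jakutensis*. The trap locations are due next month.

Everything depends on the south being a real negative, so I need to think about what reached that tannery. Nodules of *O. jakutensis* stick to the skin. Those of *O. flexuosa* mostly sit in the fascia over the back muscles and would have left with the venison. I could end up comparing two infected forests.

I am tempted to quote 3/110 as a ceiling, but the limit is really about 3/(n × s), with n deer and detection probability s. On hides, s might be almost zero, so I have no ceiling to offer.

I will ask the southern game larder to let me in before trimming. Taking consecutive deer, I will pair each skin with its carcass, search the inner skin, and go over the fascia from shoulder blades to sacrum and across the thighs. I will record where each nodule lay and identify its worms by morphology and cox1. The separation is only thinly documented, so I will also tabulate species by surface.

Until then, I will list the south as having unknown status and postpone choosing the comparison site.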